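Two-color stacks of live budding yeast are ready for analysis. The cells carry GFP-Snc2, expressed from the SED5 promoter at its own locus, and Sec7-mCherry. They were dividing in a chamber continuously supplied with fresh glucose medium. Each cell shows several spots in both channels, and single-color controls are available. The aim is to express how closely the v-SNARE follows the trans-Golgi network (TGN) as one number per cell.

Each voxel records background plus light proportional to the local amount of tagged protein. Red intensity therefore represents the TGN as long as Sec7 is bound there. Acetate starvation puts that premise in doubt by lowering Golgi PI4P and releasing some peripheral proteins, making integral Drs2 or Tlg2 safer. These cells were continuously fed, so Sec7 serves as usual.

Let G and R be the voxel intensities within one cell. Subtracting their means removes uniform background, giving g = G − mean(G) and r = R − mean(R). Where both proteins concentrate, the product gr is large and positive. Summing the products and dividing by each channel's spread cancels the arbitrary brightness scales:

P = Σgr / √(Σg² × Σr²).

This is the Pearson correlation. Check bleed-through with the single-color controls, align the channels, outline each cell, and calculate P. Report its distribution across cells. Partial correlation is reasonable because Snc2 also visits other membranes, and the existing stacks can be analyzed without changing markers.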